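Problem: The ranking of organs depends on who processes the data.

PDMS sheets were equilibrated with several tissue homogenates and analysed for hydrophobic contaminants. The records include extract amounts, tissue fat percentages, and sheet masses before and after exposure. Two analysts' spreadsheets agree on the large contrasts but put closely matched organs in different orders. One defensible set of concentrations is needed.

Check how each spreadsheet treats absorbed lipid, which adds contaminant to the extract. Both a shared factor and one scaled to tissue fat can mislead. Uptake varies twofold or more among organs, and brain may give only half the gain of the leaner kidney.

Recalculate sheet by sheet as C = A / [m(1 + Kf)]. A is the blank-corrected amount, m the initial mass, f that sheet's fractional weight gain, and K the compound's lipid/PDMS partition coefficient (roughly 23 if unknown). The organ pattern is thinly documented, so check yours with replicates.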